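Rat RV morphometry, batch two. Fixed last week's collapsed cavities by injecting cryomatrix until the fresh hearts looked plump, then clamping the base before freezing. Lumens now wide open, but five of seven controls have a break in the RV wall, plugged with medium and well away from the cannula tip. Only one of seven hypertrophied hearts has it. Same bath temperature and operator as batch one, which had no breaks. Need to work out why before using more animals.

The likeliest cause is filling until plump and then clamping. Cryomatrix expands as it freezes, and in a sealed, stretched ventricle it escapes through the weakest wall. Thin control RVs give way while hypertrophied ones mostly hold. The plugs show that medium was still flowing when the walls broke, and their position argues against cannula injury.

For the next batch I would do the following.

1. Arrest the hearts in diastole with cold KCl solution or cardioplegia, rinse out the blood and drain them. Relaxed ventricles need less help to stay open.

2. Add medium slowly, stopping as soon as the RV free wall lifts off the septum. It should remain crescent shaped. Avoid a fixed volume, since cavity sizes may differ between groups.

3. Leave off the clamp, open the atria and let the excess escape.

4. Freeze apex first with the base up, keeping your current bath temperature.

You can test this without new study animals by using surplus normal hearts from a colleague's scheduled cull. Freeze two or three plump and clamped, and the same number lightly filled and open. Breaks confined to the clamped set would support the diagnosis.

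If the open hearts still tear or collapse, cut fresh 3 mm transverse rings and embed them flat, easing medium into the lumens. If you don't need unfixed tissue, fixation at a low, standardised filling pressure gives more reproducible geometry. Follow it with 15% and then 30% sucrose before freezing.

Be careful with the batch two measurements, even from intact hearts. Controls probably stretched more than hypertrophied hearts, which would thin their walls and exaggerate your group difference. I wouldn't pool their wall thicknesses or cavity areas with other batches, although tissue away from the breaks should still be useful for staining. If you can weigh the RV and the LV plus septum in a subset, that ratio gives you a measure of hypertrophy that doesn't depend on filling.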